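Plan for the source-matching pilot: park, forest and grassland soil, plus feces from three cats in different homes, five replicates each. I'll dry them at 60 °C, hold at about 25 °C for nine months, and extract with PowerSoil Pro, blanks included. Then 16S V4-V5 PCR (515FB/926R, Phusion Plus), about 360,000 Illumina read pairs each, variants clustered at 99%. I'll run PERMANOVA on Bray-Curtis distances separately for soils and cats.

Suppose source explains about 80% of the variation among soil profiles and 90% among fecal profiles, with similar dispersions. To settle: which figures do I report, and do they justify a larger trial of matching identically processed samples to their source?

The main thing to weigh is whether drying and storage could distort the communities enough to blur their sources. Small, thinly spread portions should dry at 60 °C in roughly hours to a day, at a temperature too high for most soil and gut bacteria to grow. Kept dry, they lack the water for growth over the next nine months, and DNA damage should be slow enough to leave plenty of template for an amplicon of about 400 bases. Some taxa will persist better than others, but every sample gets the same treatment. To hide the sources, that bias would have to shrink their differences to the level of replicate scatter, and your supposed results leave only 10 to 20% of the variation within sources.

Depth will not limit you either. At 360,000 read pairs, even losing half in processing leaves about 180 reads for a taxon at 0.1%, and Bray-Curtis is driven mostly by commoner ones.

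Small designs do inflate explained variation, but three groups and fifteen samples give a chance expectation of only 2/14, or about 14%. Your values would adjust to about 77% and 88%, and similar dispersions support real separation between the groups.

Report R² of about 0.80 for soils and 0.90 for cats as separate results, with pseudo-F values of about 24 and 54 on 2 and 12 degrees of freedom, the permutation p-values, the dispersion tests and the blank results. Describe them as differences among these three soils and three cats after drying and storage, since they are not matching accuracies. Yes, they justify a larger trial of identically processed samples. That trial should add more sites and cats, with separate collections from each, and measure how often held-out samples are assigned to the right source.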